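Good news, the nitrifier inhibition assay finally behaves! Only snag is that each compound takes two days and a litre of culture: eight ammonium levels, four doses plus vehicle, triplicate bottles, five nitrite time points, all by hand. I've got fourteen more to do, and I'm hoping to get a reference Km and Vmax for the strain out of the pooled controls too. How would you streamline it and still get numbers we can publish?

I would move to deep-well plates, measure an IC50 for every compound, and reserve the full ammonium matrix for the few whose mechanism matters. Get the reference Km and Vmax from separate solvent-free runs. If your vehicle is DMSO, even 0.1% can lower both constants in ammonia-oxidizing bacteria by up to about a third, despite normal growth and clean fits, and pooling would only make that bias look precise. The effect varies and may not hold for your strain, so check it as below.

- For the screen, use eight doses in threefold steps at one ammonium level near Km, in duplicate 0.5 mL wells. Four compounds fit on a plate with vehicle, solvent-free, cell-free and 100 µM allylthiourea controls, using about 50 mL of suspension.
- Use washed cells from one harvest per day, in about 50 mM HEPES at pH 7.8. Keep the solvent constant and minimal, ideally below 0.1%, and fix the preincubation time.
- Sample with a multichannel pipette at 0, 30 and 60 minutes into a Griess plate, with standards, and read at 540 nm. Adjust cell density so that less than 10% of the ammonium is used. Check each compound against a nitrite standard for interference.
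- Repeat with three independent cultures, which count for more than triplicate bottles. Fit a four-parameter curve to each and report IC50 with a confidence interval. All fourteen should take about three assay days.
- For mechanism, repeat at saturating ammonium first. A markedly higher IC50 suggests competition and helps you choose compounds for the full matrix. For those runs, dissolve compounds directly in medium where solubility allows.

For the reference constants, run eight ammonium levels from about 0.2 to 10 times Km on about four independent cultures. Fit each separately, normalize Vmax to protein, and report confidence intervals, pH, temperature and whether Km refers to NH3 or total ammonium. Include a vehicle curve from each culture alongside. Reuse your existing controls only if the 95% intervals for the paired vehicle to solvent-free ratios of both Km and Vmax lie within your required tolerance. A nonsignificant difference isn't enough.

Before switching, repeat one finished compound in plates and confirm that rates are linear and match the bottles. If they fall short, try fewer cells or better shaking. Keep volatile or plastic-binding compounds in small sealed glass vials with ample headspace.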